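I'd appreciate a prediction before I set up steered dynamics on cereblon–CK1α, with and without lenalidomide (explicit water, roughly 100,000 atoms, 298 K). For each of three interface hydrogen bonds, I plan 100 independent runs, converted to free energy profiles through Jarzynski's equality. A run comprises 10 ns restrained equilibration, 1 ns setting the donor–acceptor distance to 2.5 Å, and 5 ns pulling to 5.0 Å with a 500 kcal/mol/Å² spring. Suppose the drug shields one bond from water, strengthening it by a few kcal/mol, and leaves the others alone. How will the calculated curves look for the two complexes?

Jarzynski averaging weights low-work runs most heavily, so convergence depends on the spread of work relative to kT, about 0.6 kcal/mol. A spread of several kT would defeat 100 runs, but you are stretching one bond at only 0.5 Å/ns, while nearby water rearranges in picoseconds. Dissipation should be small, leaving errors of roughly a few tenths of a kcal/mol, well below your effect.

All curves should dip from the compressed start to a minimum near 2.9 Å, then climb as the bond breaks. With lenalidomide, the shielded bond's curve will rise more steeply and finish a few kcal/mol higher relative to its minimum. The other two should nearly overlap between complexes.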